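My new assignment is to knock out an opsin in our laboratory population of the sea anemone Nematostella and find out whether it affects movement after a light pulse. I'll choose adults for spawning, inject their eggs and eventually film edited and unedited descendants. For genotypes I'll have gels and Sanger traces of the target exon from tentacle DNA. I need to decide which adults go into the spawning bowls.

A rushed genotype table could call an anemone wild type when only one copy had amplified, and dismiss a natural null as a bad tube. Null controls would then shrink my knockout effect, and an edit facing a deletion would pass for homozygous. A pre-existing null deletion is known at period in one cricket colony. I have no evidence of one in this opsin, but I should check before spawning.

I can clear any uninjected adult with two alleles at the target. I can also clear an unedited one if it, or both parents, has verified sequence and copy number throughout the gene. Several sequences from an injected polyp won't qualify, given mosaicism.

For everyone else, I'll amplify the target exon, its neighbor and a distant exon, including an unlinked amplicon and known wild-type DNA. Failure of either control means repeating the extraction or PCR. If the controls work and the target is missing, that animal gets its own bowl while I confirm the loss with amplicons along the gene and cDNA sequencing.

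The step I mustn't skip is counting copies, because carriers should still give good bands. I'll run replicate qPCR for the target and a single-copy autosomal reference. My calibrator will be an uninjected adult showing two alleles in that exon. With ΔCt as target minus reference, the ratio is 2^(calibrator ΔCt − sample ΔCt), provided both products roughly double each cycle. The assay's accuracy here isn't established, so I'll test dilution curves and independent extracts from known two-copy animals first.

Ratios near 1 pass, and ambiguous ones get rerun. Near 0.5 or zero, I'll test the neighboring exon to exclude primer mismatch and set aside confirmed cases. That won't tell me the cause of any odd behavior.

If I find a deletion, selective breeding is my first attempt at a fix. I'll use only two-copy founders, mates and controls, and recount in their offspring and in apparent edited homozygotes.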